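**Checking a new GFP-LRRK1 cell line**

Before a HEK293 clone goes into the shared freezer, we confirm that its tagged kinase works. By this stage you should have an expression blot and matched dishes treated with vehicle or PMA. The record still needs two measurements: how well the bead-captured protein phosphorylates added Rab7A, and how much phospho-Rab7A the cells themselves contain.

1. Lyse dishes for bead assays in 0.3% CHAPS or 1% digitonin. The usual 1% Triton X-100 recovers LRRK1 normally but lowers its activity, so good clones could fail.
2. Omit Triton from washes to avoid reintroducing it.
3. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal to correct for yield.
4. Initially, benchmark Triton and CHAPS preparations against recombinant LRRK1, because supporting evidence is sparse.
5. Lyse separate dishes in Triton for cellular phospho-Rab7A blots, because the milder detergents roughly halve Rab7A extraction.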